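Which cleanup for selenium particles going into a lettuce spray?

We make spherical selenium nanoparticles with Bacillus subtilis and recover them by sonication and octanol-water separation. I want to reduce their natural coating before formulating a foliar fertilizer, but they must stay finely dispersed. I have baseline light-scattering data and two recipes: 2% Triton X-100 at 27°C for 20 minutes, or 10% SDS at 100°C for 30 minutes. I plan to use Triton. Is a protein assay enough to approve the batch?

No, you need to measure coating and aggregation separately. Triton removes less of the lipid-rich cap than boiling SDS, yet it can aggregate the particles more, possibly by disturbing a stabilizing inner layer. A badly clumped batch could therefore give a normal protein reading.

Split three independent batches into untreated, Triton and SDS portions. Wash each twice with water, keep the supernatants apart, and measure the resuspended particles in triplicate.

For aggregation, record diameter, polydispersity and zeta potential in water. Inspect several electron microscopy fields too, because light scattering becomes unreliable with broad distributions.

For composition, use filter-paper Coomassie staining for protein, sulfo-phospho-vanillin for extracted lipid, and phenol-sulfuric acid for carbohydrate, matching the sugar standards' background with chemically made selenium particles. Express each per milligram of dry particles, then calculate the fraction removed as 1 − treated/untreated.

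Don't switch blindly to SDS, which may leave diameter unchanged or increase it as cap is lost. The Triton evidence is narrow and other labs' results are mixed, so let your own comparison decide.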